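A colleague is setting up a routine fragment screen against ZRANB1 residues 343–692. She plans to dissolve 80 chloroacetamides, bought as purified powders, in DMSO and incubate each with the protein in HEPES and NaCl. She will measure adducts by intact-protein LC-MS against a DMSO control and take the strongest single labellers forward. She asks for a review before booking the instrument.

These spectra come from protein mixed with everything in the compound stock. When that stock is a crude chloroacetamide reaction quenched with hydroxylamine, ZRANB1 loses its signal, going by informal screening observations, and the quench should be omitted.

Her stocks contain only purified powder and DMSO. There is no quench to harm the protein or obscure its detection, so that problem has no bearing on her screen. The plan is sound as written. She should book the instrument, run the 80 fragments and select the strongest single labellers.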